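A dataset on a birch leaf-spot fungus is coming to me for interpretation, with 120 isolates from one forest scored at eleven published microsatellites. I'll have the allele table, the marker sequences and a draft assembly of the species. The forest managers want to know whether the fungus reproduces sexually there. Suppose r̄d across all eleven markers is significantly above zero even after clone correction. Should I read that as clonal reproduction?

I can't read it that way until I know where the markers sit. The test assumes unlinked loci, and eleven names needn't mean eleven separate places. In the published panel for another fungus, *Lecanosticta acicola*, one assembly shows a marker nested inside another and a second pair partly overlapping. I don't know whether my panel has anything similar. If it does, those markers are tightly linked and likely to lift r̄d, though nobody has established how far. Clone correction wouldn't deal with that, since it removes repeated isolates and leaves every marker in place.

Checking is cheap, so this is my order of work:

1. I'll run blastn with each marker sequence against the draft and note the contig, start and end.
2. I'll group markers that are nested, overlapping or near neighbours. Landing on different contigs doesn't prove that two are unlinked.
3. If groups turn up, I'll first try retaining one member of each, along with all the ungrouped markers.
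4. I'll go back to all 120 isolates, assign multilocus genotypes from that smaller set, and clone-correct again. Some previously distinct isolates may now match.
5. I'll test r̄d with 999 permutations, then repeat the whole process with the other members.
6. If significance disappears, I'll return to the full panel and remove the same number of unrelated markers. Significance surviving that removal would point toward redundancy, while its loss would leave reduced power as a plausible explanation.

If there are no groups, or the association survives pruning, I'll test within any distinct lineages before writing "clonal", because pooling them can also produce association. If pruning overturns the result, I'll give the managers the pruned answer, that random mating isn't rejected, and tell them whether lower power could account for the change.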